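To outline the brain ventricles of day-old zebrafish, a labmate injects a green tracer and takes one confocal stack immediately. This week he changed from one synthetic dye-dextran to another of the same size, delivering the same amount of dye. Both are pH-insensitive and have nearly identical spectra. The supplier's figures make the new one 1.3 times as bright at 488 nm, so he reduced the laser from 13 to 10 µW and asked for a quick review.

The setting is sensible. Catalogue brightness can mislead when embryos must produce a label from mRNA, as with StayGold monomers, because the amount that folds, matures and persists is unknown. His labels are synthetic dyes that are already fluorescent, delivered in equal amounts and imaged at once, so that uncertainty does not arise. Below saturation, dividing 13 µW by 1.3 correctly gives a starting power of 10 µW. He can keep the other settings, glance at the first stack's histogram as usual, and carry on collecting images.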